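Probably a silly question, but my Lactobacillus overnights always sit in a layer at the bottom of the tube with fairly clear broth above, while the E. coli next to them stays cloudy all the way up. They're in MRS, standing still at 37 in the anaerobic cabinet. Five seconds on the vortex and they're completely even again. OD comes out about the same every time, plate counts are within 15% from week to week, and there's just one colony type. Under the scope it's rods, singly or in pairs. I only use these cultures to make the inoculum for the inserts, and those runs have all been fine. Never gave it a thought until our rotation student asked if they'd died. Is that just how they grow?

Yes, that's just how they grow. Most lactobacilli are non-motile, so in a standing tube they gradually sink, while E. coli cells are smaller and usually swim, which helps keep them suspended. Your steady plate counts show that they're alive, and the easy resuspension and single colony type fit a healthy culture.

Carry on as you are, vortexing just before you read the OD or take the inoculum so that you get a representative sample. You can tell your student that the layer at the bottom is simply the live culture settling out.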